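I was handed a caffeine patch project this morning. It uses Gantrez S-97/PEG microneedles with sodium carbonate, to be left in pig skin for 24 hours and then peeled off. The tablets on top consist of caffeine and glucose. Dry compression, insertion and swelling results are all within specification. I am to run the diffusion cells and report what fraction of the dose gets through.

These measurements come from fluid rising through the swollen needles, dissolving the tablet and letting drug diffuse down to the receptor. Everything in the tablet therefore reaches the gel, so I should think about the ingredients.

I know this gel can shed tips in skin under reservoirs rich in hydroxypropyl-β-cyclodextrin, and that dry tests miss it. With such a tablet, I would start from PVA/PVP and check the pairing against a glucose control. But mine holds only caffeine and glucose. There is no cyclodextrin, and glucose is not known to cause that breakage. Caffeine also dissolves well enough in water to need no solubiliser. I have no reason to change the polymer or add a compatibility arm.

I will use the arrays as supplied. I'll mount the skin, insert the needles, add the tablets and sample over 24 hours, replacing each withdrawal with fresh buffer. The cumulative amount is the current concentration times the receptor volume, plus the drug removed in earlier samples. Dividing by the dose gives the fraction delivered. After the usual look at the peeled arrays, I'll report the mean and spread.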